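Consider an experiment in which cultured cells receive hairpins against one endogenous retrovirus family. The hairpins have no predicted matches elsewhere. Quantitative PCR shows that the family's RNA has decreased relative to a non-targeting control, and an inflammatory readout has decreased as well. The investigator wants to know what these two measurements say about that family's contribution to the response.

Start with what the cell senses. In a simple model, the stimulating double-stranded RNA is D = T + O, where T comes from the target and O from other families. A knockdown gives ΔD = ΔT + ΔO. Crediting the target alone assumes that ΔO is zero.

A sequence search only addresses whether the hairpins bind those other RNAs. Yet D activates interferon and NF-κB, which can drive retroviral promoters. O may therefore depend on D, so lowering T can lower O without any shared sequence. The loss from O could even be the larger one. It has to be measured, and the procedure follows from that.

1. Only transcribed families contribute to O, so choose about five by expression or inducibility, including distant ones.
2. Copies within a family differ, so align and cluster them and prime in each cluster's least variable region. Exclude primers that amplify the target.
3. O may vary with hairpin and cell state, so run the panel beside the target for individual hairpins, at rest and under stimulation. Genomic copies also amplify, so include no-reverse-transcriptase controls.
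4. Product roughly doubles each cycle, so the remaining fraction is 2^(−ΔΔCt), where ΔCt = Ct(family) − Ct(reference) and ΔΔCt = ΔCt(knockdown) − ΔCt(control). A family is spared only if its confidence interval excludes a meaningful fall.
5. If others fall, assign the phenotype to a reduction in several families after targeting one. Steady values establish specificity only within the panel.

Total RNA is not D, so immunoprecipitate double-stranded RNA and compare each affected family with input. Separate sense from antisense by strand-specific reverse transcription.

The model predicts that blocking signaling lowers O in controls and that restoring it raises O after knockdown. Independent hairpins would share this feedback, so their agreement cannot exclude it. That signaling test is unvalidated, the decrease itself has little evidence behind it, and off-target silencing remains an alternative cause.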